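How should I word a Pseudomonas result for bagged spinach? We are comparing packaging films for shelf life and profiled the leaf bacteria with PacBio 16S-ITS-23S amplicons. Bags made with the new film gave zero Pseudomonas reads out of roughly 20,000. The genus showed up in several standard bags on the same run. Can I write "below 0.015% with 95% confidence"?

No. Long amplicons can miss a genus that forms 10% or more of the bacteria, even while picking it up in neighboring samples. Neither your depth nor your standard bags support a ceiling.

Run Pseudomonas and total bacterial qPCR on those extracts, with positive controls and extraction blanks. Signal clearly above the blanks means your zero was false. Otherwise, quote the validated qPCR limit as a share of 16S copies. Until then, write "not detected; abundance unknown."

Not every lab sees this, so test your pipeline on a known mixture of spinach isolates.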